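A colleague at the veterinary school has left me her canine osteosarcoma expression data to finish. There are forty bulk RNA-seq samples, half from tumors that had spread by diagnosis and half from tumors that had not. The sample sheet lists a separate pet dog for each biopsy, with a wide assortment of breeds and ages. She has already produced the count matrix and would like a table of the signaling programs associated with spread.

Is there any reason to depart from default GSEA? There might be if these were repeat cultures of a single osteosarcoma line. Count variance is μ + αμ², and when α is tiny, signal-to-noise keeps improving into the thousands of reads. A few heavily expressed genes can then lift a set above anything relabeled samples produce. In that setting I would plot score against count and switch to preranking if it fanned out.

But every row on this sheet is another dog with its own tumor. Differences in genetics, age and tissue makeup will swamp counting noise for all but the faintest genes. With α comfortably past 0.1, a twofold change scores around 1 or less, whether it has a hundred reads or ten thousand.

The default suits this job, then. I'll load normalized counts, keep the signal-to-noise metric, and use phenotype permutation, which has plenty of arrangements with twenty dogs a side and respects coexpression. Her table will list each program's enrichment score, false discovery rate and driving genes.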